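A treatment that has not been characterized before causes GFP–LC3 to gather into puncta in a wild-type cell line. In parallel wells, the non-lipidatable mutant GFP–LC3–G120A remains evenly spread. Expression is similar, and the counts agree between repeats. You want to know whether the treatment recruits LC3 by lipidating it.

**Possible causes:** Recruitment may need lipidation. Alternatively, the cells' own lipidated LC3 may be displacing a mutant that could otherwise bind. Further repeats cannot separate these explanations.

**Action:** Test both reporters in ATG5-knockout cells, after confirming that they make no LC3-II even with chloroquine. Give knockout and parental cells vehicle, treatment or two hours of starvation. Starvation should induce puncta only with normal GFP–LC3 in parental cells. Subtract vehicle counts separately for each line and reporter, since knockouts accumulate p62 aggregates that bind LC3.

**Interpretation:**
- If both reporters respond in knockouts, lipidation is dispensable, despite the diffuse mutant in wild-type cells.
- If only parental cells with normal GFP–LC3 respond, a requirement is supported, provided knockouts still form the target membranes.
- If knockouts recruit only normal GFP–LC3, look for residual or ATG5-independent lipidation.

**Verification:** Evidence for this masking is limited, and competition is unproven. Check that your puncta lie on membranes, and blot saponin-extracted knockouts for treatment-dependent retention of endogenous LC3-I.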